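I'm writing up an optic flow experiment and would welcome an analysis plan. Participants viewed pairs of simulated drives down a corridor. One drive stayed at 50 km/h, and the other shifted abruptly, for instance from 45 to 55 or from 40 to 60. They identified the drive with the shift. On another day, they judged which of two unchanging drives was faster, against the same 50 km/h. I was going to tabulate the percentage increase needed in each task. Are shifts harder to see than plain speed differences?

The answer depends heavily on which percentage you tabulate. Use 100 × (final speed − 50)/50, so that 45 to 55 counts as 10%. Participants can succeed simply by seeing that 55 beats the other drive's 50. Counting the complete shift calls that same performance 20%, or 22% relative to 45, creating an apparent deficit.

1. Fit shift trials against d, the final speed minus 50, and unchanging trials against Δ, the test speed minus 50. Use simulated km/h and one accuracy criterion for both.
2. Tabulate d/50 and Δ/50 as percentages. Label complete shifts as a supplementary analysis.
3. Estimate the within-person ratio d/Δ and its confidence interval. With equal, independent Gaussian noise, comparing final speeds predicts 1, and comparing each drive's change predicts 0.71. Treat shifts as harder only if the ratio reliably exceeds 1.
4. Mix equal-speed pairs with one longer drive into the unchanging task. In a binomial test against 50%, excess choices of that drive suggest distance judgements, and too few suggest duration judgements.

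Evidence on people's actual strategy is thin. A follow-up with widely differing base speeds in each pair would isolate the shift itself.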